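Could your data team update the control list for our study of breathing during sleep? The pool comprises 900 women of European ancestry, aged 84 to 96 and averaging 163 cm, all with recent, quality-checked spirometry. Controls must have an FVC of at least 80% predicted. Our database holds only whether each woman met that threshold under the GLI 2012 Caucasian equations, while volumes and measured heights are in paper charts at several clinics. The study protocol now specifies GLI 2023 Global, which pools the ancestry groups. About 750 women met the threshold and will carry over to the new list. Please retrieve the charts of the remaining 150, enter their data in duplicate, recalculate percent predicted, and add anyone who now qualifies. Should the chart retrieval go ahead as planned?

Retrieving only the 150 charts works if changing equations can move women onto the list but never off it. Their measured volumes stay the same, the spirometry is quality-checked, and duplicate entry will catch most copying errors. Everything therefore depends on whether the new predicted FVC is at or below the old one for each woman.

For most adults of European ancestry it is, because pooling brings in groups with smaller average volumes at a given height. A lower prediction raises percent predicted, so anyone who passed before passes again. But GLI Global was fitted afresh, with its own height coefficient and age curve, and is not a fixed discount on the Caucasian equation. Your women are at the extreme of the age range, where reference data are sparse and separately fitted curves can converge or cross. I would not trust the usual direction here without calculating it. Both equations also end at 95, so your oldest participants need a stated rule.

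Suppose the new prediction were 4% higher at these ages. A woman previously at 82% would fall to about 79%, yet you would carry her over as a control. None of the 150 could newly qualify, so you would spend the whole retrieval effort adding nobody, while leaving ineligible women among the 750. Since the database holds only pass or fail, nothing would alert you, and you could not pick out the borderline women without their charts.

I do not know that the curves cross for your group, but finding out needs no patient records and perhaps an hour. Please hold the retrieval while we calculate both predictions for ages 84 to 95 across a generous range of heights around 163 cm. If Global is never higher, your plan stands. Wherever it is higher, the charts to retrieve are those of the women who previously passed, and if the direction depends on height, we will need both groups at those ages.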